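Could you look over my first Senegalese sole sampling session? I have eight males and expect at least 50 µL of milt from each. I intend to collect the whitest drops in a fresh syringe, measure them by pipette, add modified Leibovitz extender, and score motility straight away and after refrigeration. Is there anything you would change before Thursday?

Put the extender in first. Even white sole milt usually contains urine, which seems to activate sperm prematurely, so your pipetting time would cost motility and storage life. Selecting drops also wastes usable sperm.

Fill each syringe to the tip with 200 µL of extender before lifting the fish. Aspirate all drops directly into it, including watery ones, and mix gently. Your yield is the total minus 200 µL. Bring the extender up to four times that yield, keep the sample at 4°C, and judge it by its movement in seawater.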